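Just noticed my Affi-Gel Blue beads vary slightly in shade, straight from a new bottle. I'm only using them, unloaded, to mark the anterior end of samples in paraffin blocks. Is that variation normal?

Yes, slight variation in shade is normal. The beads are agarose with a blue dye coupled to it, and they come in a range of sizes, so larger ones tend to look darker and dye content can differ a little too. It makes no difference to their use as unloaded markers, so carry on with that bottle. Pick the larger, darker ones, as they are easiest to spot in the wax and will appear in more sections.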